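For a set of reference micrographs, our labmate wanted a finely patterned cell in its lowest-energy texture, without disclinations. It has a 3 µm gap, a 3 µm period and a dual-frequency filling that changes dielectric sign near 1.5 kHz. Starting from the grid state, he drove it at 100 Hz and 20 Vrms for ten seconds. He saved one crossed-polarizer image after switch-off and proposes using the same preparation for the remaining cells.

The preparation should change before he adopts it. His drive reorients the bulk, but it need not carry the cell over the barrier between textures. Parts of the grid can therefore reform during relaxation, even after 20 Vrms. His image cannot exclude this, because crossed polarizers can conceal lines at such a fine period.

What is missing is a passage through the crossover. Although the dielectric anisotropy vanishes there, the director fluctuates strongly and the network becomes unstable. He should set about 8 Vrms at 4.5 kHz and reduce the frequency steadily to 800 Hz, allowing tens of seconds and watching the lines break. Surviving lines call for a slower pass or slightly greater amplitude. He should keep 800 Hz on until the cell is largely upright and clear of lines, and only then switch off.

The reliability of this reset has not been quantified. He should repeat it from the grid state several times and photograph each relaxed texture without polarizers too. Isolated boundaries between shifted domains can pass, whereas any repeating mesh means incomplete erasure.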